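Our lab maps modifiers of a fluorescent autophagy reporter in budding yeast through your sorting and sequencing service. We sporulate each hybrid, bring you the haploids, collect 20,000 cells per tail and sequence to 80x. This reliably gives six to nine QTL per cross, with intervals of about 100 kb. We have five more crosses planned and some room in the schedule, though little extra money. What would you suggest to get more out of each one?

Your setup is working well, so we would spend the spare time on extra rounds of meiosis. With 20,000 cells per tail, collecting more adds little, whereas intercrossing narrows intervals and can reveal more loci for the cost of media. After one meiosis, neighbouring alleles usually travel together, so those with opposing effects can cancel and stay hidden until recombination separates them. Before any sorting on the reporter, mass mate the haploids, select diploids and sporulate again, for two to four additional rounds at roughly one to two weeks each. Intervals could shrink by around half, depending on effect size and coverage.

Carry at least a million cells through each round, remove unsporulated diploids thoroughly, and freeze every generation. Intercrossing also selects for mating, growth and sporulation alleles, so sequence an unsorted sample to see where diversity has been lost. The gain in loci may not hold for every trait, especially one controlled by a few large, unlinked QTL. Try it on one cross alongside your usual protocol, comparing peak numbers and widths at the same false discovery rate, before committing the other four.

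If time remains after the extra meioses, try a second round of enrichment: regrow each tail and sort it again in the same direction. This enlarges small allele frequency differences for the price of another session, although strong loci may approach fixation and give flatter peaks. It mostly strengthens signals that recombination has already exposed, so drop the extra sort before dropping a meiosis. In either design, gate on single cells of similar size and, if your reporter allows it, sort on a ratio to an internal control, so that you map autophagy rather than cell size or reporter abundance. Keep induction times identical too.

Any extra money is best spent on an independent replicate sort with its own libraries. At 80x, read sampling contributes much more noise than cell number, so this both adds useful depth and shows which small peaks reproduce. You can freeze replicate pellets now and sequence only those from the most interesting crosses.

Finally, if the crosses share parents, analyse them together with your earlier ones. Knowing which crosses segregate a QTL lets you shortlist variants with the matching pattern among the parents, at no bench cost. The best candidates can then go straight to reciprocal hemizygosity tests or allele swaps.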